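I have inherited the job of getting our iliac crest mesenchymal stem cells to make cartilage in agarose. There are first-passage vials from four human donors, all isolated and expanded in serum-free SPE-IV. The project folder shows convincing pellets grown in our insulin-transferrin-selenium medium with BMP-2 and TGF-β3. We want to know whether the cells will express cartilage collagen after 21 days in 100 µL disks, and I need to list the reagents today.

I need extra SPE-IV, because it will make up 5% of the induction medium at every feed. Our pellet recipe alone could leave these serum-free-expanded cells dying in agarose by day 10, perhaps through lost contact and anchorage. Good pellets cannot reassure me, and neither could healthy chondrocyte gels. The supplement should preserve viability while letting differentiation proceed. Support for that dose is thin, so I will also cast unsupplemented disks and compare live/dead staining in undigested gels around day 10.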